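Less soil-derived carbon dioxide after adding sugar: I'd have called that slower decomposition. But ammonium production can climb meanwhile, possibly because microbes respire the sugar while still mining organic matter for nitrogen. The gas may mislead.

I'd also have taken brighter calcein in gut organoids to mean less dye export. Microbial colonisation can brighten them despite higher pump expression in the tissue, perhaps by inducing dye-activating enzymes. In both, the treatment may alter signal-making independently of the process.

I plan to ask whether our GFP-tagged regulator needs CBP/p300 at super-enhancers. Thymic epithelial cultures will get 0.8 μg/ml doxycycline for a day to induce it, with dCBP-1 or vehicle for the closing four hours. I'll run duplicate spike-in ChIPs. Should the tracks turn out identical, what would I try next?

My drug could also reach the step that makes my signal. Where those assays depend on respiration or dye activation, mine depends on transgene expression. An enlarged pool of regulator, binding less well, could give identical tracks, and I'd dismiss a real requirement.

Even short CBP/p300 degradation can push up a doxycycline-inducible transgene, though the evidence is thin and masking unproven. Neither spike-ins nor more replicates would fix that. I'll first quantify nuclear regulator by immunoblot on the same timetable. If the degrader arm has more, I'll titrate its doxycycline down to match vehicle, then redo the ChIP, checking equal protein and CBP/p300 loss in that batch.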